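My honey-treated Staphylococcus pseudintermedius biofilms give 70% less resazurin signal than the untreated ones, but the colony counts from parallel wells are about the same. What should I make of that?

Most likely the honey has suppressed metabolism without killing many cells, which then recover on agar. Bear in mind, though, that even 70% killing is only 0.5 log, which can disappear in plating scatter or be masked if honey breaks up clumps.

Residual honey can also interfere, since acidity lowers resorufin fluorescence. Wash twice, assay in buffered medium, and spike resorufin into treated and untreated wells to check for quenching. Read kinetically to stay in the linear range.

Then give washed biofilms an hour or two in fresh medium. A signal that rebounds without rising counts supports metabolic suppression. Sonicate before plating, and include a sugar-matched control to test for osmotic effects. For now, report reduced metabolic activity with no detectable loss of culturable cells.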